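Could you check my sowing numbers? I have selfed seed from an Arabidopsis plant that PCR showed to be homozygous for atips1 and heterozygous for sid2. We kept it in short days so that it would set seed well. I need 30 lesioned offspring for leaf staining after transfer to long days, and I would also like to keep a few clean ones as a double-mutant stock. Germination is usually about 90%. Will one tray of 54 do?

Sow about 190. Your tray would probably do if three quarters of the plants formed lesions, as the usual recessiveness of sid2 suggests. In atips1, however, one defective SID2 copy prevents lesions. Expect three clean plants per lesioned one, or only about 12 usable plants from that tray.

1. Check the heterozygotes first. Your parent never faced inducing conditions, so its appearance tells you little. Genotype some seedlings and move the sid2 heterozygotes to long days beside atips1 single mutants. Clean heterozygotes next to lesioned controls point to dominant suppression. The evidence rests on one allele combination, so this is worth confirming under your lamps.

2. Work out the lesioned fraction as p = a/4 + b/2 + c/4, where a, b and c are the lesion frequencies with zero, one and two sid2 alleles. With a = 1 and b = c = 0, p is 0.25.

3. Choose the plant number N so that Np − 2√(Np(1−p)) reaches 30, which gives about 97.5% confidence. With 168 plants it comes to just under 31. Dividing 168 by 0.9 for germination gives roughly 190 seeds.

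4. Give the family and its controls the same light, day length and age at transfer, since later induction produces fewer lesions. Test your counts against both 3:1 and 1:3. If the controls form lesions reliably, do not write off the clean majority as escapes.

5. Genotype both classes. Lesioned plants should have two functional SID2 copies. Only a third of the clean plants will be double homozygotes, and the rest will give some lesioned offspring, so found your stock only on plants confirmed by PCR.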